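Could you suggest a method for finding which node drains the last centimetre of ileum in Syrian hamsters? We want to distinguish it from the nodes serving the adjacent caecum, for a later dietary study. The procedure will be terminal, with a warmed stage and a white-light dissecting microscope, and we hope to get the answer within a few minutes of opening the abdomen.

People usually ask first about the lasting toxicity of an injected marker, but that doesn't arise in a terminal procedure.

The harder matter is telling apart the outflows of two territories that lie side by side. A label that creeps over the boundary reports both, and one that is held too firmly reports neither. Its colour and main ingredient won't tell you which it will do.

For you, spread from ileum to caecum would suggest shared drainage where there may be none. An immobile deposit would have you doubting a perfectly good injection.

Both happen in the mouse intestinal subserosa. Evans blue and Chicago blue at 2% drain but range too widely, and India ink and graphite show no drainage. Chinese calligraphy ink, although also a carbon ink, stays at the site and reaches the node in seconds. Aggregation or binder may account for this, but neither has been tested, and I can't promise that hamsters will give the same ranking.

I would therefore buy black calligraphy ink, preferably AMI, and pilot it straight from the bottle. With the nodes in view and video running, introduce a 29G needle flat to the wall, bevel up, and deliver 10 µl. A little subserosal blister shows that you have missed the lumen. A suitable ink should stay compact while darkening a vessel and its node within a minute. If the blisters are good and nothing moves, try another ink before questioning your hands or the hamster's anatomy.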